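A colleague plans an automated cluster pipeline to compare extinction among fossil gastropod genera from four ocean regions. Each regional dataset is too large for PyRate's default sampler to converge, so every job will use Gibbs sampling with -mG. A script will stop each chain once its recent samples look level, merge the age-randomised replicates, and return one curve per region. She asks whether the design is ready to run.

The job template needs changing first. With Gibbs sampling and -mG, a level stretch can be followed by a sudden shift in posterior values, so the script could stop a chain that only appears finished. This happens in PyRate v3 on some large brachiopod and bivalve datasets at genus level. On those data, removing -mG brings preservation rates and origination and extinction times into almost exact agreement with Metropolis-Hastings. That makes it the right starting point for gastropods, provided the output is checked.

Replace the stopping rule with 10 million iterations and 10% burn-in, extended until effective sample sizes pass 200. Automatic merging could also hide conflicting replicates, so have the script plot whole traces and each region's preservation rates by bin and replicate. Where rates diverge widely, repeat the two extreme replicates with new seeds and the same ages, and block merging if chains on identical ages disagree.

She should disclose that preservation differences among genera are unmodelled, and launch with -mG removed and a review before the merge.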